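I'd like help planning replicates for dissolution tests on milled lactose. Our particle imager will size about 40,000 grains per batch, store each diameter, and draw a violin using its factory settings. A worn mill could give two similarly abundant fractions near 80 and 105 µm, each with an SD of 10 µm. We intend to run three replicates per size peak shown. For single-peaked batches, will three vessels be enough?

That depends on a peak count taken from a curve whose smoothing someone else chose. Turning separate measurements into a flowing outline sacrifices fine structure, and a modest trough between overlapping groups is easily lost.

Your fractions would be 2.5 SD apart. R's default `vioplot` merges equal Gaussian groups at that spacing even with some 30,000 points, probably by oversmoothing. Several other plotting tools keep them apart, so I can only suspect your imager. If it does merge them, you would run three vessels where you need six, and average over fractions that may dissolve differently.

Keep six available, because one bulge on an unchecked violin is too little to declare a batch unimodal. Export the diameters, run `diptest::dip.test`, and compare `DataVisualizations::MDplot` with the factory picture. If the software accepts imported data, also give it 40,000 simulated diameters with your two means and spreads. An adequate display should show both peaks. Go down to three vessels only when the exported data give no evidence of multimodality and your checks reliably detect the simulated mixture.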